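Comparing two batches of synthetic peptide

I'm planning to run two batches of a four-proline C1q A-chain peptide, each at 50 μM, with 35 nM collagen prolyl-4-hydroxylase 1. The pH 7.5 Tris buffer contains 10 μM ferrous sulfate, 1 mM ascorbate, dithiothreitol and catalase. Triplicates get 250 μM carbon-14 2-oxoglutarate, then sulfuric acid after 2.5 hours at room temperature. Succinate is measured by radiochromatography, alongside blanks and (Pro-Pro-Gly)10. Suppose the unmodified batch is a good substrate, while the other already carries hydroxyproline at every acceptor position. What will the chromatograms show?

Let's follow the label. Each hydroxylation converts one 2-oxoglutarate to succinate, so 50 μM peptide can yield 50 μM succinate per site used. That is 20% of our label per site, and at most 80% if all four prolines are acceptors. We need the label somewhere other than carbon 1, which leaves as carbon dioxide.

Could we get succinate without hydroxylation? The enzyme does turn over uncoupled, with ascorbate restoring its iron, but typically at only a few percent of the coupled rate. To make the batches look alike, the hydroxylated peptide would have to drive that reaction through roughly a thousand turnovers or more per enzyme. Some peptides stimulate uncoupling, but hydroxylated product binds poorly, so that is unlikely. Peroxide can also decarboxylate 2-oxoglutarate, but catalase suppresses this and our blanks capture the remainder.

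We should therefore see a clear succinate peak and a depleted 2-oxoglutarate peak with the unmodified batch, as with (Pro-Pro-Gly)10, though not necessarily to the same extent. The prehydroxylated batch should leave nearly all the label in 2-oxoglutarate, with a small succinate peak at or near the no-peptide level. That contrast supports real hydroxylation of the unmodified peptide.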